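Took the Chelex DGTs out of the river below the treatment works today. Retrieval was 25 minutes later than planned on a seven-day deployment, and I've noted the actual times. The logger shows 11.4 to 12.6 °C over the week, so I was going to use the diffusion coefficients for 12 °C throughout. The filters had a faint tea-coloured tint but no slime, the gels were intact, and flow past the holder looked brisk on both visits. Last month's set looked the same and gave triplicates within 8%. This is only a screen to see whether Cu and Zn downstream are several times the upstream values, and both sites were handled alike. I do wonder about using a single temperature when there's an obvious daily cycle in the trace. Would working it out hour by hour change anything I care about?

No, 12 °C throughout is fine. Diffusion coefficients change by about 3% per degree, so even the extremes of your trace are within about 2% of the value you're using. The response is almost linear over that range, so the warm and cool hours cancel, and an hourly calculation would give practically the same answer as the weekly mean. That is well inside last month's 8% spread and irrelevant to a severalfold difference.

If the logger was at only one site, the effluent may make the downstream water a little warmer, but even two degrees would shift the ratio by only about 6%.

Nothing else you describe is a concern. The extra 25 minutes is 0.25% of the deployment, and you have the actual times anyway. A faint tea colour without slime is usually just humic or iron staining, and brisk flow keeps the boundary layer thin.

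Go ahead and elute as usual. With identical devices and near-identical times, you can get your screening answer straight from the ratio of blank-corrected masses, downstream over upstream. Do compare the upstream Zn with your blanks first, since Zn is easily picked up in handling and a small denominator makes the ratio unreliable. If it is close to the blank, use the detection limit and report the ratio as a minimum.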